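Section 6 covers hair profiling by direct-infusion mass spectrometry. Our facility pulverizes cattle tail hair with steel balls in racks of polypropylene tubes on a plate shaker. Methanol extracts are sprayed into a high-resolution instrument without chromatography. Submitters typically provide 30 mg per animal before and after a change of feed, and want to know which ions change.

1. Vacuum-dry washed hair to constant mass, because hidden moisture distorts weights.
2. Shake it in clean, dry tubes until powdered. Liquid hinders grinding.
3. **Pour the dry powder into clean, tared tubes before adding any solvent.** This step matters most. The balls score even sturdy plastic, and methanol then leaches contaminants that compete with analytes in the spray. Leave the balls and clinging residue behind.
4. Weigh what you poured, since recovery varies between tubes.
5. Add 1 mL of methanol, sonicate on ice for one hour and centrifuge, so that only clear extract reaches the emitter.
6. Report intensity divided by poured mass. This corrects for lost powder, whereas blank filtering cannot repair the suppression risked by extracting in the grinding rack.
7. Reject ions below three times their level in a milled, mock-transferred blank, because they may come from preparation.
8. Inspect samples for evenly spaced polymer peaks, because debris can accompany the powder.
9. Compare ion counts and total signal between transfer blanks and blanks extracted in milled tubes. Support for this precaution is thin, so its benefit needs measuring with our consumables.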